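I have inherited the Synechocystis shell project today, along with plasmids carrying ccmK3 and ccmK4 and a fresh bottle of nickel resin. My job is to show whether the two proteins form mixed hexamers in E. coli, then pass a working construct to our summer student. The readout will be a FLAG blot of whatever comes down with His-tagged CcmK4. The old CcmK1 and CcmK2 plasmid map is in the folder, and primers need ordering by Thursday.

I am tempted to copy the old map, with both tags at the C-termini. However, CcmK4 tagged there appears to get proteolysed, and same-end tags weaken this pair's signal, so I could mistake real mixing for almost none. I will put His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. The evidence is qualitative, so before handing it over I will check for intact bait and compare against co-expressed His-tagged and FLAG-tagged CcmK4. I expect a clear band, weaker than that control.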